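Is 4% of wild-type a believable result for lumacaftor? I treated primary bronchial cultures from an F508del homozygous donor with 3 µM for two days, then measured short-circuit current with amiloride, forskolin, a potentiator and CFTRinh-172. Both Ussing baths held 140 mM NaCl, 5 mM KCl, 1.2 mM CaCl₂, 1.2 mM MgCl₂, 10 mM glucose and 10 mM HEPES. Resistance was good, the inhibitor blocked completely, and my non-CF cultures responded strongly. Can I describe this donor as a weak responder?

Not yet, because your bath contains no phosphate. Under that condition, lumacaftor-treated airway cells may deliver less than half the current they would give with it. Non-CF cells show no detectable loss, so dividing by their current leaves the shortfall intact. Good resistance and full block cannot rule this out, and neither can having grown the cells in phosphate-containing medium.

Here is how I would repeat the experiment.

First, put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths. They contribute 4.9 mM potassium, so your KCl drops from 5 to 0.1 mM. Use separate calcium and phosphate stocks, bring the finished buffer to pH 7.4 at 37°C, and discard it if it clouds.

Second, keep your apical sodium and your amiloride. Phosphate only helps when sodium is present on that side, so use sodium gluconate if you ever impose a chloride gradient.

Third, record lumacaftor, vehicle and non-CF inserts in this buffer. With I defined as the CFTRinh-172-sensitive current, calculate 100 × I(lumacaftor)/I(non-CF), and present the vehicle percentage next to it.

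Fourth, include matched inserts without phosphate. Replacing the phosphate salts with 4.9 mM potassium gluconate and resetting the pH keeps potassium and chloride equal. Dividing current with phosphate by current without it should give more than one for treated cells and about one for non-CF cells. This is worth doing because the evidence is still thin and the mechanism is unproven.

If you have just one spare insert, stimulate it in your old buffer and pipette pH-matched phosphate into the apical side. Watch for a rise over about ten minutes, then confirm that CFTRinh-172 removes it, as phosphate uptake can also carry charge.

For now, describe your 4% as a phosphate-free value and a likely underestimate relative to phosphate-containing buffer. Please don't multiply it up. Your donor may still respond weakly, but you need the new recording to tell.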